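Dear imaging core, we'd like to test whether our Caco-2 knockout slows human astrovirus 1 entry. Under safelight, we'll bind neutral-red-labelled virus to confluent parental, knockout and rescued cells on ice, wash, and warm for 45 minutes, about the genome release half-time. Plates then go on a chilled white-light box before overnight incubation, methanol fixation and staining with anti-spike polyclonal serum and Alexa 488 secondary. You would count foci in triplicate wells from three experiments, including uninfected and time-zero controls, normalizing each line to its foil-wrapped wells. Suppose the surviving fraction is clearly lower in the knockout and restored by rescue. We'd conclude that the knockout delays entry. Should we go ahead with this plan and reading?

Following one labelled particle helps me check the direction of the readout. It binds on ice, begins entering on warming, and remains vulnerable to light while neutral red is confined alongside its RNA. Once the genome is released, the dye disperses and light should no longer inactivate it. Slower entry therefore leaves fewer survivors at 45 minutes, and sampling near the half-time leaves room to see that difference.

My first concern is whether the particle keeps entering during illumination, allowing the knockout to catch up. On a warm box it might, but chilling should largely halt trafficking and uncoating. The time-zero wells will reveal incomplete inactivation or poorly labelled virus, and the safelight protects particles beforehand.

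Could the knockout simply bind less virus or support less replication? Either would reduce foci in illuminated and foil-wrapped wells alike, so normalizing within each line should largely cancel it. Light damage to cells from stray dye seems unlikely to explain the result after washing, and rescue argues against a clonal peculiarity.

Overnight, surviving genomes make capsid protein, and I wonder whether progeny could distort the counts. Astrovirus generally needs trypsin activation to spread efficiently, and local spread would mostly enlarge existing foci. Methanol may disrupt some spike epitopes, but a polyclonal serum should tolerate that, while newly made capsid should far outshine residual inoculum. The uninfected wells establish the background.

I am fairly confident that none of these risks is likely to produce the proposed pattern, so I would go ahead as planned. A lower surviving fraction that is restored by rescue supports delayed entry, meaning the steps between attachment and genome release.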